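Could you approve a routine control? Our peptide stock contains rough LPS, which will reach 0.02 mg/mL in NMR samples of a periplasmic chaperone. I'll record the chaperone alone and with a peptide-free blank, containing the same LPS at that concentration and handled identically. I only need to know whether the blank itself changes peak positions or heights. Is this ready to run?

Yes, once one resemblance is dealt with. You're adding something that disperses poorly, and such material can leave a spectrum untouched simply because little reaches the protein. In a search for an LPS site, that could hide a real binder. For that job I'd start with smooth LPS, which its O-antigen disperses better, and go from about 0.1 to 0.8 mg/mL while following intensities.

But you're asking only what this particular blank does. Much of its LPS may well be inaccessible, and that is part of the condition being tested. An unchanged spectrum answers your question whether or not the chaperone can bind LPS. Run the pair as written, with the rough LPS at 0.02 mg/mL.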